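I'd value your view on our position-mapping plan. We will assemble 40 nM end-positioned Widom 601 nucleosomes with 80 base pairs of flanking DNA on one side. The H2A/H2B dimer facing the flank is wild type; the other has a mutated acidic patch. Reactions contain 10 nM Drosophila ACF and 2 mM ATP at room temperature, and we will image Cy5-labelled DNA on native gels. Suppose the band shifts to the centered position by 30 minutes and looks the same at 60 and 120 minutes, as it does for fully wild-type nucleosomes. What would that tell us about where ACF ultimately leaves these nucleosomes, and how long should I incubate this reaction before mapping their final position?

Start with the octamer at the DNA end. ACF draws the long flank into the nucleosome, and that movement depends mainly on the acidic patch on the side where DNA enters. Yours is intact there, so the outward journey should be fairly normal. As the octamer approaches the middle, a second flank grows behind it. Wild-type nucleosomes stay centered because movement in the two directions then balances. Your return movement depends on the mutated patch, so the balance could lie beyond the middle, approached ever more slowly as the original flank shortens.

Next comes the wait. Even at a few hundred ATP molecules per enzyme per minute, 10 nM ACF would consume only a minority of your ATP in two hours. What if the journey past the middle were fifty times slower than the journey to it? Half an hour would become about a day, and your three samples would look much alike, especially as gel mobility changes least near the center. With four nucleosomes per ACF, each spends most of its time unattended, and each visit achieves less as the flank runs out. Matching wild type for two hours therefore cannot distinguish stopping from crawling.

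That factor of fifty is only a supposition, and neither the real delay nor the distance travelled can be calculated from your conditions. What has been found experimentally for such nucleosomes, though the data are sparse, is that they tend to carry on toward an end, taking overnight to days when enzyme is limiting. A small reaction with more ACF than nucleosome should show the band rising and falling again far sooner.

The plateau is likely to be a passing stage, so mapping it risks the wrong answer. Incubate for up to about 90 hours, sampling daily, and map the late material, calling it unfinished if the bands are still changing. Run 100 nM ACF alongside to check the destination.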